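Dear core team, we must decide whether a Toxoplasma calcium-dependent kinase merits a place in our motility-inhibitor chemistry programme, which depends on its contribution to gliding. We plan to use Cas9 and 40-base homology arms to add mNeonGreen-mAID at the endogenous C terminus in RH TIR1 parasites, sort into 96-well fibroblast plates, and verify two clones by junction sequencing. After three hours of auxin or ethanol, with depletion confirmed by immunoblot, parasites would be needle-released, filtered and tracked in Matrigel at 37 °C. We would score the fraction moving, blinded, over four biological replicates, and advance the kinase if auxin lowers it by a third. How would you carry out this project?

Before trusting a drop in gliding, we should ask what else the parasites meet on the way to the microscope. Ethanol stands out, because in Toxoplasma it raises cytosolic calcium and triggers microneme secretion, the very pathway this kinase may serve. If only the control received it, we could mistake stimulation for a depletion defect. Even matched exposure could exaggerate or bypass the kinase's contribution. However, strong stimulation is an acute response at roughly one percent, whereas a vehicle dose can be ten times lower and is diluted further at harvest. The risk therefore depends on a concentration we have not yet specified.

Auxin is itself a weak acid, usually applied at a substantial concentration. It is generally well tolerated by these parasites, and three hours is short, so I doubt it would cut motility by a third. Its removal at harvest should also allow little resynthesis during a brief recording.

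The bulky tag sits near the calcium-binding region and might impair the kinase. Would we notice if it did? Comparing each clone with itself measures only the function that survives tagging. Many parasites stay still in any gliding assay, so a reduced baseline could look ordinary without the parent beside it. Suppose, for illustration, that 40 percent of parental parasites move and 20 percent move without the kinase. If the fusion alone brings that to 22 percent, complete depletion gives a drop of about a tenth, and we reject a kinase responsible for half the movement. Healthy growth would not exclude this, because gliding may demand more activity than growth does.

The solvent is dealt with by the usual low, matched vehicle dose, but the tag could decide the outcome, and its fluorescence is only a convenience here. I would therefore build the line with mAID and a short HA epitope instead, enriching on transient fluorescent Cas9 and confirming depletion by HA immunoblot. A smaller tag lowers the risk without removing it, so I would also track the untagged parent, with auxin and with ethanol, in every replicate. We should trust a negative result only if the uninduced clones glide like the parent, and otherwise rebuild with the tag elsewhere.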